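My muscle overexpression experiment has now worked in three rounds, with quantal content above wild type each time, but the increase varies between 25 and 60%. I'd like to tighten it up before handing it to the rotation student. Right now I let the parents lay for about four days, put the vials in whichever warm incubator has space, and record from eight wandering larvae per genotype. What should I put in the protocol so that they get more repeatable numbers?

First add driver-only and UAS-only controls, because your increase might not come from the transgene. A warm muscle driver alone can shrink minis and raise quantal content in compensation by about as much as you see, so changing incubators could explain the spread too. Before handing over, compare minis and quantal content between overexpression and driver-only larvae, and check UAS-only against wild type.

Specify one incubator at one temperature, since Gal4 expression is strongly temperature dependent. Use 25°C if expression suffices, keeping the driver control even there. Put a temperature logger beside the vials, and rear all genotypes on the same shelf.

Next, control age and crowding. Use about ten virgins and five males, let them mate for two days, then transfer them to fresh food every 24 hours, aiming for 30 to 50 larvae per vial. Record from actively wandering larvae of one sex, at a consistent time after laying.

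Interleave coded genotypes each day, using the same muscle and segment (say muscle 6 in A3) and one batch of saline per round. Add calcium from a liquid stock, as small errors change release considerably. Set cutoffs beforehand, such as a resting potential of -60 mV or more negative and input resistance of at least 5 megohms, and collect about 20 evoked responses and 100 minis per cell.

Some spread will remain, since with eight larvae per group, sampling alone could produce much of your range. Aim for 12 to 15, averaging cells within each larva, and have the student match your control values before starting.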